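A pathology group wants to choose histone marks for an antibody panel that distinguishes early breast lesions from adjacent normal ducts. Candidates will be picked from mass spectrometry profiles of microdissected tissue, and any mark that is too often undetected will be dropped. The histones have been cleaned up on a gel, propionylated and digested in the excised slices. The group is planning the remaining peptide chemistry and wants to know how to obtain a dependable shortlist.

Treat every 10 µl of peptides, buffered to pH 8.5, with 3 µl of fresh 5% (v/v) phenyl isocyanate in acetonitrile for 90 minutes at 37 °C, using a fume hood. This follows from how candidates become visible. A labeled peak scales with peptide abundance multiplied by the fraction labeled. After gel extraction, the customary 1% stock and 60 minutes leave that fraction too low, so rare marks can slip below detection and off the shortlist. Extending the incubation alone may not restore them. Because support comes from a single laboratory, compare labeled and unlabeled peaks in surplus tissue first.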